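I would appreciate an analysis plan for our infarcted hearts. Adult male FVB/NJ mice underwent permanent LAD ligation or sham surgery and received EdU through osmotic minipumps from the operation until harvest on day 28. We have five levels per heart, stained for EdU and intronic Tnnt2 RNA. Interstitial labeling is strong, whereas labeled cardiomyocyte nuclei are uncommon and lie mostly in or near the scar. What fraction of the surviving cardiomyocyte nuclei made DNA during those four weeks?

Sparse labeling can mislead when EdU is injected only during the first week. Those brief pulses end before the cardiomyocyte peak, which probably falls around days 12–15 in this model, and can undershoot it tenfold or more. Your pumps supplied label throughout all four weeks, including that period. You can count these slides in the ordinary way.

Check the pump records for uninterrupted delivery, then blind the scorer and outline infarct, border and remote zones. Within each zone, sum counts across the five levels and express EdU-positive, Tnnt2-positive nuclei as a percentage of all Tnnt2-positive nuclei. Include the myocytes surviving inside the scar.

Aim for at least 25 positives in each injured zone where tissue permits, which keeps counting error near 20% or better. Plot one value per mouse per zone and compare with matching sham regions.

A small percentage is believable in adult hearts. Present it as cumulative EdU incorporation over 28 days. It does not measure new myocytes, because these cells can replicate DNA without dividing.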